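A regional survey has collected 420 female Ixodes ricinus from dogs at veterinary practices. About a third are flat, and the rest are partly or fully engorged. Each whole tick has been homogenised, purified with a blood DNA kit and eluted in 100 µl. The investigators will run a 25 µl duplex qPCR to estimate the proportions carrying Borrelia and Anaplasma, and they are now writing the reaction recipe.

A negative well arises when target is absent or amplification is blocked. Extracts of host-collected ticks, even flat, kit-purified ones, can block one target completely while others give normal Cq values. Generous template volumes can therefore understate prevalence. Use 2 µl per 25 µl reaction, in duplicate. To validate this, spike both targets into reactions containing 40–50 negative extracts, covering all feeding stages, at 2, 5 and 10 µl, beside a spike-only control. Count failures per target, and accept only a volume with none. Laboratories report mixed results, so check your own chemistry.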